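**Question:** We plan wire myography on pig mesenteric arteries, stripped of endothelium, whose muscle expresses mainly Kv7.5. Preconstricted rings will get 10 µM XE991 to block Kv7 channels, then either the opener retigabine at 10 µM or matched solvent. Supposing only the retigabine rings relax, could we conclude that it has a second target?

**Best answer:** Most people would worry about tone fading by itself, but your solvent rings cover that. I'd question treating an inhibited process as an absent one, since whatever escapes inhibition can still drive a response. Speech software set to cancel a speaker's vowel variation can leave about half, probably through tracking and filtering errors, so continued corrections can falsely seem independent of hearing.

Your leftover is unblocked current, which could make an ordinary Kv7 relaxation look off-target. At 10 µM, XE991 can spare roughly half the current through Kv7.5-containing channels, and retigabine can raise that above baseline, although it barely rescues Kv7.4. Labs' results are mixed, and for pig arteries this is only a suspicion. Voltage-clamp isolated myocytes in vehicle, blocker, and both drugs, then increase the blocker. Propose a second target only if relaxation survives verified, near-complete block.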